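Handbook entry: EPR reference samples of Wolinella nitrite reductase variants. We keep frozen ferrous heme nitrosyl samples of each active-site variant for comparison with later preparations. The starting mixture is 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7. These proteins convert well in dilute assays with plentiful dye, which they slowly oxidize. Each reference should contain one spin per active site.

Freezing this mixture directly can understate the attainable signal two- to threefold. The heme leaks NO, and replacing it exhausts the dye.

1. Dissolve diethylamine NONOate (DEANO) to 20 mM in anaerobic NaOH at pH 11 or above, because neutralization releases its NO.
2. Incubate the enzyme mixture for 30 minutes so that reduction gets under way. Freeze a portion as a control.
3. Add one volume of DEANO to ten of sample, giving 1.8 mM, or roughly 30 equivalents. This step matters most, because free NO reverses the loss without spending dye.
4. Cap for 60 minutes, then freeze anaerobically. Variants can need over an hour in total, probably because slow departure of the proximal ligand pulls reduction forward.
5. Doubly integrate against Cu-EDTA near 100 K at nonsaturating power, correcting for dilution. Look for greater intensity than the control with a similar shape.

These are working values, so rehearse each variant at 10 µM with the same ratios and find when its heme spectrum plateaus. The mainly five-coordinate product may lie off the catalytic cycle.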